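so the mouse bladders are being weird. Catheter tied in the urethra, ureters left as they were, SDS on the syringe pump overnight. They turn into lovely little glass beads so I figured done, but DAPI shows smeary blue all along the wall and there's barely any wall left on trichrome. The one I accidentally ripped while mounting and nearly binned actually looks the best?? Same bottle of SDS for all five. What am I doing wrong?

You're most likely inflating them. The ureters enter the bladder through one-way valves, so with the urethra tied, the SDS has no exit. The wall stretches until it looks glassy and loses matrix, while DNA from lysed cells probably settles back onto the collagen, giving that blue smear. Your ripped one had a drain.

For the next run:

- Snip off the tip of the dome to leave a 1 to 2 mm vent, submerge the bladder and pump at about 20 to 50 µL/min. Check with dyed PBS first that fluid escapes and the wall stays slack. If it swells, clear or widen the opening.
- If you need them intact, try 50 to 100 µL by hand, stopping before the wall tightens, and exchange it every half hour in a detergent bath. Check one against a vented bladder first.
- If patches will do, open them up and shake them in SDS, which is easiest.

Start with 0.1 to 0.5% SDS for four to six hours. Rinse thoroughly, since SDS inactivates DNase, then give them DNase I at about 50 U/mL with magnesium and calcium for two hours at 37°C. Wash for another day or two.

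Compare sections with an untreated, empty bladder, since transparency won't tell you they're clean. If the wall is preserved but still smeary, extend the DNase and washes. If it's thin despite good drainage, reduce the SDS. I wouldn't use the four stretched ones as scaffolds.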